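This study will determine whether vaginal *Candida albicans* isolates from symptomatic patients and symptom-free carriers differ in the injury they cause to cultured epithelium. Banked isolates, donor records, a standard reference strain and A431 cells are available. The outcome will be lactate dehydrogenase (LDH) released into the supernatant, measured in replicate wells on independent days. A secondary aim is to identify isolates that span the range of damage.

**Conditions.** Only infections performed in serum-free, phenol red-free RPMI-1640 will enter the main analysis. Although DMEM suits the host cells, most vaginal isolates filament poorly in it without serum. Because injury requires hyphae, both groups could appear harmless while the reference performed normally. Serum will be omitted because it adds LDH and promotes clumping.

Confluent wells of about 5 × 10⁴ cells will be serum-starved overnight and receive 500 yeasts in a final 200 µL. Supernatants will be collected after 24 hours at 37°C in 5% CO₂.

**Validation.** These conditions rest on limited evidence, and the dose may not be optimal. A pilot must show intact uninfected monolayers, visible hyphae and repeatable signal from several clinical isolates. Signal from the reference alone will trigger a review of conditions.

**Analysis.** Damage will be calculated within each plate as 100 × (isolate − uninfected)/(reference − uninfected), with typical values expected around 10–30%. Each isolate's mean across days will contribute one observation to the group comparison. Representatives will be chosen by those means, regardless of symptoms or hyphal frequency.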